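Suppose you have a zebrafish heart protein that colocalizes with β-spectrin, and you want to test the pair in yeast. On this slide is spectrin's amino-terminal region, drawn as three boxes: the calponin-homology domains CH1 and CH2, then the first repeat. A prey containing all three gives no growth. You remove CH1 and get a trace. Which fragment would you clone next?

Start inside the second box. CH2's first helix can suppress binding, and every construct that keeps the domain whole keeps that helix. Locate it by alignment and remove it too, about sixteen more residues, leaving everything through the first repeat. A trace can then become vigorous growth. Compare preys with and without the helix across 0 to 200 millimolar 3-aminotriazole, including low doses, and check expression and specificity, because cut folds can be sticky. Outside β-spectrins the evidence is thin, so try such cuts alongside intact domains.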